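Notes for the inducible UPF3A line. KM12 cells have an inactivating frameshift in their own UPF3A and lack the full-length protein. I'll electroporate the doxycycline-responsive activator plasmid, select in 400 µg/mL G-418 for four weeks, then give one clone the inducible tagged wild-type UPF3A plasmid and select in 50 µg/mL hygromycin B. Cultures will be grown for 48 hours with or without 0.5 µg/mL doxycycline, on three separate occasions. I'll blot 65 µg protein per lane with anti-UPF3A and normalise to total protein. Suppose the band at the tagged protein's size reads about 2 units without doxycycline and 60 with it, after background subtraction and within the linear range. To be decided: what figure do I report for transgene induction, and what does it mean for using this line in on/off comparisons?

Let's put the two readings on the board. Sixty divided by two is 30, and both are background-subtracted, normalised and within the linear range. Before we assign that rise to the transgene, we should ask whether doxycycline could produce the band by another route.

It would have to generate a large amount of antibody-reactive protein at the tagged protein's size. The cells' own UPF3A is frameshifted, so increasing its transcription would not restore full-length protein, much less add a tag. Nor is 0.5 µg/mL doxycycline a plausible way to suppress that frameshift or massively induce an unrelated protein of just that size. We can reasonably assign the increase to the introduced gene.

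Now we look at the 2 units without doxycycline. That is about 3% of the induced level, and ordinary promoter leak is the likeliest explanation. A faint cross-reacting band could contribute, which would make true induction greater than we calculate. The small denominator also limits precision: readings of 1.5 or 2.5 would give 40-fold or 24-fold. Neither changes the finding of strong induction. Could the leak already supply enough UPF3A to matter biologically? That depends on normal abundance, because 3% of heavy overexpression can be appreciable. It matters chiefly if we want to call the uninduced cells null, or interpret an absent phenotype.

We report approximately 30-fold induction of tagged UPF3A protein after 48 hours in 0.5 µg/mL doxycycline, with basal signal about 3% of induced and the spread across the three experiments. The line is suitable for on/off comparisons, understood as low versus high UPF3A. The activator-only parent clone gives us a true transgene-free baseline, and treating it with doxycycline will separate drug effects from UPF3A effects in downstream assays.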